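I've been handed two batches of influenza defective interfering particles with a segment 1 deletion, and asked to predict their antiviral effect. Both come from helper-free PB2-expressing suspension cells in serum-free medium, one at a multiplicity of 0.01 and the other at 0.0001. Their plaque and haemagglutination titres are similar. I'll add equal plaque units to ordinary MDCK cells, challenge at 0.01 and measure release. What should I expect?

My first thought is equal protection, but the evidence for equality comes from tests easier than the real task. A defect that matters only under the harder demand stays hidden, and the material gets too much credit. I remember that Arabidopsis chromosomes can seem repaired in the first meiotic division and then fall into pieces in the second, probably because their sisters had been holding them together.

My particles have a prop too, in the cells' PB2. With that provided, they can form plaques whether or not they carry the interfering segment, and haemagglutination doesn't need it either. Calling the batches equivalent would overrate whichever has less of it.

Which one that is comes from knowledge of this system. Production at 0.0001 can leave much less interfering RNA and over tenfold weaker suppression, probably because lone particles lacking the segment found whole lineages without it. I expect that batch to be weaker, though the evidence for the size is thin.

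I'll keep the low challenge dose, read plaques on non-complementing cells, and divide deletion-junction copies by the mean of segments 5 and 8, in replicate. The weaker batch should have the lower ratio.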